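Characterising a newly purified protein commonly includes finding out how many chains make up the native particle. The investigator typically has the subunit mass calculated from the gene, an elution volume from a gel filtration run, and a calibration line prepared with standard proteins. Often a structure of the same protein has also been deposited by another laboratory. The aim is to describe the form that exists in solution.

Measure the particle's mass by a technique that is independent of shape, and do so at several concentrations. Native mass spectrometry resolves species at about 0.2–40 µM in volatile buffer. Mass photometry does so near 100 nM, for particles above 30–40 kDa. Multi-angle light scattering also serves, although it averages whatever the column fails to separate. Use two where possible, compare them at similar concentrations, and divide each mass by that of one chain. Proportions that change on dilution reveal an equilibrium, whereas a fixed mixture suggests trapped species.

A calibration line cannot replace this measurement. Compactness and dissociation both delay elution, so six subunits can pass for four, giving a convincing integer that even matches the deposited structure.

Next, establish whether that structure has your exact sequence. Strains differ, and an additional cysteine can join chains into dimers that assemble differently. Compare reduced and unreduced samples by SDS-PAGE, and if linked dimers appear, repeat the mass measurement with and without DTT.

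Many proteins will prove to have one state. Even so, always specify the sequence variant, redox state, buffer and concentration.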